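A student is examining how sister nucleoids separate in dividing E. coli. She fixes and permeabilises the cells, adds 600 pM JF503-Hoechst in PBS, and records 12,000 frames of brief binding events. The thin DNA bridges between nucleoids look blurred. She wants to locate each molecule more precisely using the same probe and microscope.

Rhodamine–Hoechst probes blink by binding, but their brightness depends on the buffer.

**What should she change?** She should replace PBS with fresh 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, finally adjusted to pH 8.0. Roughly doubled photon counts mean about a third less error.

**Should she omit the thiol to prevent extra blinking?** No. Binding times stay similar, and the evidence supports only the complete recipe.

**How can she verify the benefit?** She should compare photons per frame, nearest-neighbour precision and event durations in both buffers, using the same cells and settings, before merging localisations.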